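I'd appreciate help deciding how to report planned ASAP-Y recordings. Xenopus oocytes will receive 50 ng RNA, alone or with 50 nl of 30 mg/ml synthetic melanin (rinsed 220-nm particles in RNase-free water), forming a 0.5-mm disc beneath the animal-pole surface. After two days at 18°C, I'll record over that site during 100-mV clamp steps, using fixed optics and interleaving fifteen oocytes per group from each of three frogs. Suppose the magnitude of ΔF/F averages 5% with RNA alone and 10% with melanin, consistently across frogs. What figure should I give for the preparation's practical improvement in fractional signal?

I'll follow the signal from the RNA onward. Some RNA could adsorb to melanin, or the deposit could alter local delivery of sensor to the membrane. Less surface sensor against a given background would lower ΔF/F, though, and any such cost is already included in the net performance you want to report.

Next comes the light. Working ASAP-Y sits in the plasma membrane, outside the melanin, so its excitation and emission largely escape absorption. Yolk autofluorescence and light from deeper, unresponsive sensor are screened out. That shrinks F while largely sparing ΔF, which is the intended benefit. Could recording over the disc flatter the result? It would if you claimed a whole-oocyte improvement, but that site is where the preparation is meant to be used, and both groups are recorded at the animal pole with the same optics and steps.

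I would report a twofold improvement in fractional signal, from 5% to 10% per 100-mV step, measured over the melanin deposit. That is a 100% relative increase, or five percentage points. It describes the preparation, while any claim about signal-to-noise would need the noise measured too.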